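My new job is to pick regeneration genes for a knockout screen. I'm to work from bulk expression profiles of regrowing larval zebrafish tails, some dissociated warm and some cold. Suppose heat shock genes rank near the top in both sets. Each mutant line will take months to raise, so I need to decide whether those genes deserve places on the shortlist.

I can't count that agreement as confirmation. Warm dissociation induces stress genes in larvae, and cold dissociation probably does too. Even on ice, heat shock genes get transcribed, along with a set particular to that protocol.

I need replicate regrowing and uncut tails, homogenized the moment they're collected. For ambiguous genes, I'll tag new RNA with 4-thiouridine during digestion, include untagged digests and equally tagged intact tails, and distrust anything labeled above the intact rate.

I'll give these genes screen slots only if they rise in the undigested regrowing tails.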